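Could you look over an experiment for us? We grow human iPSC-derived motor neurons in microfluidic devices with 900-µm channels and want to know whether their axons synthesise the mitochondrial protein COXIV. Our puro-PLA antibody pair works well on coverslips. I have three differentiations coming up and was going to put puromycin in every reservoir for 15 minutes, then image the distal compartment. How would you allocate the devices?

Allocate them by which side receives puromycin. Fast transport can cover 900 µm in 15 minutes, so dosing every reservoir could mix somatic products with axonal ones. Split each differentiation three ways.

1. Label only the distal side for your main measurement, A. Photograph the somata too, because they must be virtually blank.
2. Label only the somatic side. Confirm that somata are positive, then measure the axonal signal, S.
3. Pretreat the distal side with anisomycin and label it to obtain background, B.

Always leave less medium on the side being treated, use the same pulse, and fix straight away. Score puncta per tubulin-positive axonal area at equal distances from the channels.

You have support for axonal synthesis if A exceeds B with blank somata, and better support if it exceeds S too. Confirm specificity with about a day of COXIV siRNA on axons alone.

The evidence for crossover comes from a single ER membrane protein, and the mechanism is unknown. Gauge its importance for COXIV with (S − B)/(A − B).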